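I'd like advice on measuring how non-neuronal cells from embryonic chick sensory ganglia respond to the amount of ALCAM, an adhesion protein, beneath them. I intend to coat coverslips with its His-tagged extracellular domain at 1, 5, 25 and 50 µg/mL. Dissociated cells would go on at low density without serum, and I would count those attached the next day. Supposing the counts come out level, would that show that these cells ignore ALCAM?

It would not. In chick cultures like yours, non-neuronal attachment barely changes over that coating range, yet it follows ALCAM density on a nonstick background. Not every lab gets the same result, so start by testing your own coverslips.

Plate one cell preparation on bare glass, on any underlayer alone, on laminin as a positive control, and on your series with 0.01 and 0.1 µg/mL added. Count them all the next day.

If ALCAM clearly differs from its underlayer and follows dose, stay with ordinary coating. If the blanks are empty and only laminin works, investigate your protein's binding and activity. If the blanks equal or exceed ALCAM and the series is nearly flat, confirm that protein is on the glass, for example by immunostaining, and proceed as follows.

1. Get glass with hexagonal arrays of 5 nm gold dots at spacings of 29, 54, 70, 86 and 137 nm. Electron microscopy can verify each batch.
2. Block the glass between the dots with polyethylene glycol (PEG), which eliminates background attachment.
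3. Bind a thiol-nitrilotriacetic acid linker to the gold, and load it with nickel.
4. Apply your His-tagged ALCAM at 1 µg/mL in phosphate-buffered saline overnight at 4°C.
5. Wash five times for 15 minutes each, then plate the cells.
6. Include PEG-only glass, which must remain free of cells, and dots with linker alone, which test whether the response requires ALCAM.
7. Count attached non-neuronal cells, and plot the counts against spacing.

With these cells, expect attachment to fall by about half from 29 to 86 nm and almost disappear at 137 nm. If you can't obtain the arrays, the first thing to try is ALCAM on another blocked surface, provided its protein-free control stays empty for the whole culture period.

A labmate asks, "Does anybody actually know why the ordinary series comes out flat?"

The cause is unsettled. Background adhesion probably conceals the response, but even the lowest coating might already saturate attachment. Your added low doses help distinguish those possibilities. Include them, and move to the arrays if the counts still sit level with the blanks.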